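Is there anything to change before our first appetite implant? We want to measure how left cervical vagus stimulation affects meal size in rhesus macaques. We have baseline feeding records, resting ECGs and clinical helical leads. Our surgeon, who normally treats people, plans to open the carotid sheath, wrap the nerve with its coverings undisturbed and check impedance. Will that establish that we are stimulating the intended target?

No. A rhesus sympathetic trunk often adjoins or fuses with the vagus, so undisturbed coverings can hide two nerves, whatever the impedance. Find the trunk under magnification and separate it before wrapping, opening any shared epineurium while sparing the fascicles. Then, under propofol with spontaneous breathing, give 30-second trains, stepping up from 0.2 mA. Expect breathing to slow repeatably by over 20% near 1 mA, with little cardiac change. Tachycardia may mean you caught the trunk. Evidence for that sign is thin, so check by inspecting, reseating and stimulating again.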